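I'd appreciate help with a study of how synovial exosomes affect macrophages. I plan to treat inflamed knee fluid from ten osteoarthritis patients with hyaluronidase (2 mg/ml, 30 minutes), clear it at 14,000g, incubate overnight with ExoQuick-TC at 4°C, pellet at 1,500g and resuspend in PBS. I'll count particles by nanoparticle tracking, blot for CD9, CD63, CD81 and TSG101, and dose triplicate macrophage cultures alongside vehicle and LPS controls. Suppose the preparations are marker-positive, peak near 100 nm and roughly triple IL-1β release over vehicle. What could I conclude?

I'll trace what actually reaches the macrophages. Hyaluronidase thins the fluid, but at 2 mg/ml it is also a large dose of foreign protein, and ordinary preparations can contain endotoxin and other inflammatory impurities. It generates hyaluronan fragments too, though their own activity is less certain. Since macrophages respond to well under a nanogram of endotoxin per millilitre, slight carryover could matter.

The 14,000g spin removes debris but leaves those materials behind. ExoQuick then precipitates by polymer crowding, bringing down lipoproteins, immune complexes and protein aggregates along with vesicles. Inflamed synovial fluid is rich in these, and with no further purification they go into the dose, together with residual polymer. Non-vesicular material probably makes up most of the pellet's protein and could readily triple IL-1β release.

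Would my checks reveal that? The markers show that vesicles are present, but say little about purity, and particle tracking also counts aggregates and large lipoproteins near 100 nm. The vehicle never went through the preparation, and LPS only tests responsiveness.

I could conclude that a vesicle-containing precipitate of enzyme-treated synovial fluid increases IL-1β release, but I couldn't attribute that to exosomes. I'd purify further by size exclusion plus a density gradient or immunocapture, and test whether activity follows the vesicles and disappears when CD9/CD63/CD81-positive particles are depleted. I'd also measure endotoxin and run buffer through the entire hyaluronidase and ExoQuick procedure as a process blank.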